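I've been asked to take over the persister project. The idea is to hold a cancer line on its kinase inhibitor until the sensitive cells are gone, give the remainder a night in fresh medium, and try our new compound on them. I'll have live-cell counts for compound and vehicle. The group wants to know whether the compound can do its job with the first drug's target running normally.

What would tell me that the target is running? So far I have only the recipe for the medium, and that isn't enough. ALK1903 persisters still have little phosphorylated ALK a day after coming off alectinib, and regain it by about two weeks. I don't know the timing for our cells, and a fast-clearing inhibitor wouldn't excuse me from measuring it, since the low activity might belong to the persister state itself.

So I need enough survivors for extra vehicle wells. I'll lyse one set as the compound goes in and blot the target, both phosphorylated and total. Untreated parental cells will show me what "on" looks like, and persisters kept on drug will show "off". It's tempting to use our phospho-ERK antibody, but ERK stays on in ALK1903 persisters even with ALK off, so it could falsely reassure me.

If the target looks about as phosphorylated as in the parental cells, I can tell the group that any killing happened without concurrent target inhibition. If it's low, I'll blot the second set on counting day and tell them that we dosed in inhibitor-free medium with the target still suppressed.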